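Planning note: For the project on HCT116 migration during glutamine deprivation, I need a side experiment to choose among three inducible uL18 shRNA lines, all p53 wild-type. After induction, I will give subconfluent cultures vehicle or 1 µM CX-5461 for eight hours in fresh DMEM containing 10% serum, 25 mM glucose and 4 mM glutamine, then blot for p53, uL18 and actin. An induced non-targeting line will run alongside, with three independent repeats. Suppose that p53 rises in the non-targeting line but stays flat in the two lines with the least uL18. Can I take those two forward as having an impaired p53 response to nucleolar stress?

The proposed result fits the known mechanism. When ribosomal RNA synthesis is inhibited, uL18 joins uL5 and 5S RNA in binding MDM2, allowing p53 to accumulate. The question is whether something else could keep p53 flat in the two strongest knockdowns.

Nutrient exhaustion is too slow. Even a million cells consuming a generous 0.1 µmol of glutamine per hour would use only a tenth of the 8 µmol in 2 mL of medium over eight hours. Glucose is similarly plentiful, so the deprivation studied in the main project does not enter this experiment.

Loss of uL18 can also reduce translation. However, unstressed p53 has a half-life of roughly 20 to 30 minutes, so eight hours spans many rounds of replacement. Halving its synthesis would lower both basal and induced levels, while still allowing a severalfold rise if degradation were blocked. Erasing that rise would require a near shutdown of translation, which is implausible in cultures that remain viable and show a basal p53 band.

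CX-5461 can damage DNA as well as inhibit polymerase I, and at 1 µM this may contribute to the control response. An additional route to p53 would, however, tend to preserve induction in the knockdowns, hiding a defect instead of creating one. The induced non-targeting line covers the inducer and drug activity, while agreement between two lines, tracking uL18 depletion across three repeats, makes a line-specific accident unlikely.

The risk that the flat response is misleading is therefore small. Both lines can be taken forward as having an impaired p53 response to nucleolar stress, with the experiment run as planned.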